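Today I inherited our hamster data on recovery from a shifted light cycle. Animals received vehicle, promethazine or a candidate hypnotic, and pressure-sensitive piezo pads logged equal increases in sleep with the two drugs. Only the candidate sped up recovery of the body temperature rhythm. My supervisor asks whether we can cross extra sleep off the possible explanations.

I cannot cross it off yet. Promethazine is a sedating antihistamine, and the pads could score a still, wakeful hamster as asleep. Vehicle animals would not share that error, so subtraction cannot fix it.

I do not know its size in hamsters. I will record EEG/EMG alongside piezo under all three treatments, at our doses and dosing time, then compare the drugs on total and NREM sleep. Unless the confidence intervals rule out a gap that is substantial relative to the gain, extra sleep stays among my explanations.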